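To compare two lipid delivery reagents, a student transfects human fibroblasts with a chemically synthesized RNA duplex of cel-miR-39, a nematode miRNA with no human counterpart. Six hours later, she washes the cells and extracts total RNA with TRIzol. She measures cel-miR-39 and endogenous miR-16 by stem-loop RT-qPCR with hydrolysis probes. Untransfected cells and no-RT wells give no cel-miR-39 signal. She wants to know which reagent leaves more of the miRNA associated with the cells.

**Question 1. When can a stem-loop assay report more mature miRNA than a sample contains because of DNA?**

This can happen when the preparation carries DNA encoding the target's precursor. The main concern is an expression plasmid after transient transfection, although genomic DNA may matter for a scarce endogenous miRNA. The false signal largely depends on reverse transcription, so it can escape a no-RT control. In those circumstances, one treats the RNA with DNase and compares it with a mock-treated aliquot.

**Question 2. Does this student need that extra work?**

She does not, because nothing in her experiment supplies such a template. She delivered synthetic RNA, and the human genome does not encode cel-miR-39. Any fibroblast DNA in the extract therefore lacks the target's precursor, which agrees with the absence of signal in untransfected cells. Her reference is encoded in the genome, but miR-16 is abundant enough that the weak genomic contribution should be negligible. She can use the RNA as extracted.

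**Question 3. How should she obtain the comparison?**

She should follow the ordinary relative quantification procedure.

1. She dilutes each RNA to 2 ng/µL and adds 5 µL to a 15 µL reverse transcription, having checked that ΔCt holds constant at inputs around 10–20 ng.
2. She reverse transcribes target and reference separately, or together with freshly mixed primers if she has shown that the results agree.
3. She runs replicate qPCR wells and confirms that the Ct values lie within each assay's linear range.
4. She finds ΔCt = Ct(cel-miR-39) − Ct(miR-16) for each independent transfection and averages these by reagent.
5. Provided amplification is close to fully efficient, she reports the level with reagent A relative to reagent B as 2^(ΔCt B − ΔCt A), with uncertainty from the independent transfections.

A ratio above one, beyond that uncertainty, means that reagent A leaves more cel-miR-39 associated with the cells.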